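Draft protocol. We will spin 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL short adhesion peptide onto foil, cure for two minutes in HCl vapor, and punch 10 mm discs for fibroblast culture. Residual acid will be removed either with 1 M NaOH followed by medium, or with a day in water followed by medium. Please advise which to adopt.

Comments. The peptide is only mixed in, yet it must stay through a step designed to carry small molecules away. Such steps take whatever is loosely held, wanted or not. Gel filtration does this to protein pairs held by opposite charges: salt weakens the attraction, the column separates them, and real partners seem not to bind.

Here curing secures the fibers but leaves the peptide free to escape with the acid. After a day in water the discs will look sound, but cells will hold no better than on plain PVA, and you could reject a good peptide.

Adopt the NaOH route. Strong base retains the peptide without separate coupling, for unknown reasons, provided that it comes before any washing.

1. Cure promptly, peel off all the foil (aluminum dissolves in NaOH, releasing hydrogen), and keep the discs dry under vacuum.
2. Immerse them directly in 1 M NaOH, which is corrosive, for 12 hours at room temperature.
3. Wash with medium until the pH stays at that of fresh medium.
4. Mount, expose to ultraviolet light for 12 hours, and soak in medium for 6 hours at 37 °C.
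5. Seed alongside peptide-free discs given the same NaOH treatment.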